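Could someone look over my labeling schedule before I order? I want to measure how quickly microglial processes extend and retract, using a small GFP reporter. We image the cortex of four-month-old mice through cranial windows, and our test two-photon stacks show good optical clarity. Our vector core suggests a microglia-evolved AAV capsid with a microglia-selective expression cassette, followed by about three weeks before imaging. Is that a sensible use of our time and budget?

Follow the core's recommendation, including the wait. Microglia in the adult brain are hard to transduce with conventional capsids, and a few weeks is a normal allowance for AAV expression in vivo.

Such advice becomes overcautious when people apply it to newborn mouse microglia shaken off glial cultures and kept in serum. Those cells accept off-the-shelf AAV-DJ. A single-stranded CBh construct at 5 × 10^4 genomes per cell labels them lightly and evenly within two days, well enough for plus-tip tracking, with no detectable increase in inflammatory markers. Not every lab gets that result, so anyone trying it should verify expression and marker levels first.

You are imaging inside living four-month-old animals, so that shortcut has no bearing on your order. A broadly active promoter such as CBh would also allow expression in neighboring neurons and astrocytes.

Start with a small pilot at the core's suggested dose. Confirm that processes are bright enough to follow, then stain for Iba1 and P2RY12 to check identity and look for reactive morphology near the injection site.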